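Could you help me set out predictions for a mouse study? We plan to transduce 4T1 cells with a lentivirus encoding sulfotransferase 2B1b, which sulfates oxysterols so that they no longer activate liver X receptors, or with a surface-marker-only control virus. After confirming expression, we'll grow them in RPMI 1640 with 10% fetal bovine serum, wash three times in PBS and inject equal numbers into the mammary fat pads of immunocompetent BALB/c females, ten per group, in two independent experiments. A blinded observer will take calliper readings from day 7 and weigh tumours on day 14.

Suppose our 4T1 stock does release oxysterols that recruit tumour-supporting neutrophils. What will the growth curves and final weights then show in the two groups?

The sulfotransferase tumours should grow more slowly and weigh less on day 14 than the controls, in both experiments. Expect tumours in both groups, with curves that may be close on day 7 and separate over the following week. Individual weights may overlap, and the size of the gap will depend on how much your tumours rely on neutrophils.

Control cells will keep releasing active oxysterols, attracting neutrophils that promote blood vessel growth and suppress antitumour responses. Sulfation reduces that signal, so fewer neutrophils should arrive. Growth should be slowed only partly, because 4T1 also makes other factors that mobilize and recruit them.

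Could the enzyme simply make the cells divide or survive less well? That would require sulfation to deprive them of something they need, and there is little reason to expect it. Liver X receptor activation generally promotes cholesterol export and restrains proliferation, so reducing it should be neutral or slightly favour growth. Both lines also undergo lentiviral transduction and the same handling. The prediction is therefore smaller tumours through reduced host support.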